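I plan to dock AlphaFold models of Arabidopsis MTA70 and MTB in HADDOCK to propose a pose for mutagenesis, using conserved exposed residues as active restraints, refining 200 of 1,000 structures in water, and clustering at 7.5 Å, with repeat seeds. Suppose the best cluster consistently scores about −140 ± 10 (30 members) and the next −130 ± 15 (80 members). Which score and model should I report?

A HADDOCK cluster is conventionally ranked by the mean score of its best four members, so that large and small clusters are compared on the same footing. The 80 members of the second cluster show that its pose is readily reached under the restraints, but do not measure its stability in solution. Size alone therefore does not overturn the ranking, and 30 of 200 structures is a substantial cluster.

The score gap deserves more caution. Ten units is comparable to the spreads of 10 and 15, which describe variation among the best members. Its persistence across seeds makes a sampling accident unlikely, but does not remove error in the scoring function. The first cluster is reproducibly ahead, while the second remains a credible alternative.

From the proteins' side, each arrives in a conformation predicted without its partner, is docked as a rigid body, and then has only a brief opportunity to adjust. Water refinement relaxes side chains and nearby backbone but cannot refold long, flexible regions. This would matter if low-confidence tails supplied much of the interface or obstructed it. The conserved methyltransferase domains should be much better defined, and the related human METTL3–METTL14 structure offers a direct check on how they pack.

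The score to report is −140 ± 10 in arbitrary HADDOCK units, with the cluster size of 30, and the model is the lowest-scoring member of that cluster. The runner-up, at −130 ± 15 with 80 members, should appear alongside it with the overlap acknowledged. Neither score is a binding energy. Before mutations are chosen, both poses should be superimposed on the human complex, and the first retained as the working hypothesis unless it conflicts with that arrangement or depends on low-confidence segments. Contacts shared by both poses can test the interface, while contacts unique to each can distinguish them.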